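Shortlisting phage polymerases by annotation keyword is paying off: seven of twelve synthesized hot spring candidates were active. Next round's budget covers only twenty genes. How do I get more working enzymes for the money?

Seven of twelve is already good, and at that rate twenty genes would give about twelve enzymes. I'd keep the keyword search to build the pool, then spend the effort on removing likely failures before ordering.

First, look at why the five failed. If they were insoluble or poorly expressed, try induction at 16 to 18 °C or a SUMO or MBP fusion. If they were soluble, vary the assay temperature, magnesium and salt. Any rescue gives you an enzyme without another synthesis.

Next, align the candidates with your seven actives and characterized relatives. Drop those with missing domains, damaged catalytic motifs or ends running off a contig, and check start codons and read support for frameshifts. Watch for inteins and for accessory subunits that merely have polymerase in their name. Favor families that work without partner proteins, and use AlphaFold to check doubtful cases.

I'd order about fourteen relatives of the winners, at roughly 60 to 90% amino acid identity, and six more distant candidates from the hottest sites. A profile HMM search will also find good ones labeled hypothetical. Shift toward distant candidates if novel properties matter more than the count.

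Finally, price gene fragments, which usually cost less than cloned genes. If you still have the source DNA, PCR could add candidates cheaply, though without codon optimization.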